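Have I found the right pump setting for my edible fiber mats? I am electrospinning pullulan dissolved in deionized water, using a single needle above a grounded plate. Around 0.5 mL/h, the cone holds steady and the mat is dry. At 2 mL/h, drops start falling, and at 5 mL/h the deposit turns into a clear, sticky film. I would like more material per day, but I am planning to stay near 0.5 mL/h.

Yes, your plan is sensible. Pushing far beyond a bad setting is worthwhile for ethyl cellulose in ethanol and water, which clogs at slow feeds but can settle into a steady jet at 100–150 mL/h. That recovery probably depends on outrunning evaporation at the tip and on the polymer precipitating as ethanol escapes.

Your only solvent is water, and pullulan stays soluble in it as the jet concentrates. That route to early solidification is therefore missing. Your sticky film means just what it appears to mean, which is that liquid is arriving faster than it can dry.

Tune the rate in the normal way. Hold the voltage, gap, and humidity steady, and go up from 0.5 mL/h in increments of about 0.2 mL/h. Give each setting ten minutes, and stop at the first persistent drips or damp spots. Look at the dried samples under an electron microscope for beads and merged fibers. Then work a little below the fastest clean setting, and confirm that it lasts through a whole session. Longer sessions or extra needles will raise your daily total.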